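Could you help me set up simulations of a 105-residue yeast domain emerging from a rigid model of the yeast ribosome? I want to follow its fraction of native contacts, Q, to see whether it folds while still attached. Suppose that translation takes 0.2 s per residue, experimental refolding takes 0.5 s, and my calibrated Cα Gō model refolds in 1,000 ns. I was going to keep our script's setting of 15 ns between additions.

The 15 ns setting is the part to change. Gō chains grown too quickly in a rigid tunnel show inflated Q, so you could see apparent folding on the ribosome even if your domain folds only after release.

Start by preserving the experimental ratio of synthesis time to refolding time:

Simulated interval = real time per residue × (simulated refolding time / experimental refolding time).

Your figures give 0.2 s × (1,000 ns / 0.5 s) = 400 ns per residue.

Treat that as a starting estimate. The usual 100 ns interval holds for CI2, which refolds in about 300 ns, under Brownian dynamics in a purely repulsive ribosome. Your protein and tunnel may shift the threshold.

Run about 50 trajectories at 400 ns per residue and about five at 4,000 ns, with everything else identical. Overlay mean Q against chain length, with sampling uncertainties. If the curves disagree, lengthen the interval and compare again. Once they agree, keep that interval and use its profile to decide whether the attached domain folds.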